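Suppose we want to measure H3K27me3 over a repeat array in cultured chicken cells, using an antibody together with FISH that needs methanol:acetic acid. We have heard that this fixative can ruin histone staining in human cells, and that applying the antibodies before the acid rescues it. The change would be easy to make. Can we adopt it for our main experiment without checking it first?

No. Adopt the order, but test it, for reasons that follow from how the image forms.

A fluorescent spot requires that the target be present and recognizable when antibody arrives, and that the dye then stay until imaging. Acid given first threatens the former requirement: most γH2AX foci vanish from U2OS cells, in all likelihood through histone extraction.

Acid given last can threaten only the latter. In those cells the finished stain does stay, though with less contrast, perhaps because attached antibodies remain as histones dissolve. The sequence should thus be cold methanol, block, primary, secondary, acid and FISH.

Nothing in this reasoning guarantees retention for chicken H3K27me3, and results already conflict between labs. Prepare three coverslips. Methanol alone shows the starting signal, acid before staining shows what early exposure costs, and acid after staining shows what is retained. Compare their patterns and contrast, and inspect again after FISH.

If the third keeps the pattern of the first, run the main experiment that way, with thresholds taken from fully processed cells.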